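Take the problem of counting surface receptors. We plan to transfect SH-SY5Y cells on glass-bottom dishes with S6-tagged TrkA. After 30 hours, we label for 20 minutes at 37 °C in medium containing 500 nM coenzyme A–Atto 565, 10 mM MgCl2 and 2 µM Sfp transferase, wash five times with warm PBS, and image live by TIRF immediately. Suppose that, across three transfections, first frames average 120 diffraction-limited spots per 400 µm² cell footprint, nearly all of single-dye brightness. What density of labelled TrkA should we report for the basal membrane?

Let's start with the arithmetic: 120 spots over 400 µm² is 0.30 spots per µm². To call that TrkA, we need nearly every spot to be dye attached to a receptor, and we have no comparison showing that it is.

We are bathing the dish in 500 nM conjugate, or about 300 molecules per µm³. Atto 565 is a moderately hydrophobic rhodamine that can adsorb to glass, adsorbed protein and membranes. Retaining just one molecule in a thousand from the bottom micrometre of medium would supply our entire count. Five washes remove free dye well but adsorbed dye poorly, and TIRF sees the glass and basal membrane together. Background comparable to our signal is therefore quite plausible. Single-dye brightness doesn't help, because a stuck dye has that too, and three transfections would reproduce the same contamination.

Could we subtract the count on neighbouring glass? That assumes the error cancels, but exposed glass differs from glass beneath a cell in dye access, protein coating and washing, and it has no membrane. We need footprints of untransfected cells given the full reaction, plus transfected cells labelled without Sfp. Movies will help, since glass-bound dye stays still, although discarding every immobile spot would also discard some real TrkA.

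So we shouldn't report a labelled TrkA density yet. We have 0.30 total spots per µm², probably a substantial overestimate, and only those controls can size the correction. We should titrate the conjugate down to tens of nanomolar, raise Sfp to help preserve labelling, and report the background-subtracted density once control footprints are nearly empty.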